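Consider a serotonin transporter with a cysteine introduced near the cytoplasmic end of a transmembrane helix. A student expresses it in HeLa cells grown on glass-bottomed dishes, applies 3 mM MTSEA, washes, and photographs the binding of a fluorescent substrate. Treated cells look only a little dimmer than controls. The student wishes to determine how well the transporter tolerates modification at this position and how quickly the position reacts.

A small loss of signal has two possible explanations, because inhibition is the product of the fraction modified and the fractional effect of modification. Many transporters may be slightly impaired, or a few may be fully blocked. Although MTSEA is described as membrane permeant, millimolar concentrations can leave a cytoplasmic cysteine essentially untouched in intact cells. Too little detergent can likewise make a complete block look like a loss of about half. Access must therefore be established first.

Begin with an assay that works in leaky cells, which rules out uptake. Image binding with 10 μM ASP+, measure only the plasma membrane, and subtract the fluorescence that persists with 10 μM fluoxetine.

Next, vary digitonin and MTSEA together. At each of several digitonin concentrations, from zero to above 25 μg/mL, apply 1 μM to 5 mM MTSEA for five minutes. Wash, and express binding relative to cells given that detergent dose alone. The larger reagent MTSET is not a dependable replacement.

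Select the smallest detergent dose at which inhibition reaches its maximum and binding is preserved. In detergent-only cells, look for almost no accumulation of the transported dye APP+, with roughly half or more of the ASP+ signal remaining at the membrane. These guide values have a narrow basis, so verify them in the cells at hand. Tolerance of modification becomes credible only when inhibition stays incomplete on a plateau for both detergent and reagent.

At the selected dose, confirm that the parent lacking the cysteine reacts negligibly slowly by comparison. Then calculate k = ln(2)/(t × IC50), with time in seconds and IC50 in molar units.

To compare conformations, add ligands or change ions during modification only, and measure binding in a common buffer after washing. A larger k suggests a more open cytoplasmic pathway. Even complete inhibition does not establish that the residue contacts substrate.

Extracellular cysteines, and membrane preparations with an exposed cytoplasmic face, need no detergent titration.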